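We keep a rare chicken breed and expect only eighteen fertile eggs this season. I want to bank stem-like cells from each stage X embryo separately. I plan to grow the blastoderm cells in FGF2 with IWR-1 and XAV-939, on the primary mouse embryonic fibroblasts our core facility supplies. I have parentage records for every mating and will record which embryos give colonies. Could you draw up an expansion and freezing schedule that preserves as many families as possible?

Change the feeder before you schedule anything, because it largely decides how many families reach the freezer. Primary mouse embryonic fibroblasts (MEFs) suit mammalian work, but in this medium most chicken blastoderm cells differentiate on them. You might get colonies from only two of your eighteen embryos, even with both inhibitors. On the STO mouse fibroblast line, you can expect colonies from most. The reason is unknown.

1. Expand STO in DMEM with 10% fetal bovine serum. Treat with 10 µg/mL mitomycin C for two hours, wash, and freeze enough for derivation and passaging.
2. Rehearse with ordinary eggs to check the feeder batch and inhibitor doses. The evidence across breeds is thin, so allow for some losses.
3. A day before seeding, thaw STO into 24-well plates coated with 0.1% gelatin.
4. Gently pipette each area pellucida apart and give it its own well, with both inhibitors and 4 ng/mL FGF2. Raising FGF2 to 10–20 ng/mL impairs passaging. Leave out PD0325901 and CHIR-99021, which reduce colony formation.
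5. Feed daily and look for flat colonies with large nuclei and prominent nucleoli. Record efficiency as embryos giving such colonies divided by embryos seeded.
6. After two to three days, apply Accutase for five to seven minutes and transfer to fresh STO in 12-well plates.
7. Freeze each culture at the earliest passage that gives enough cells, then thaw a test vial to check recovery. These cultures last only several passages, so prolonged expansion risks losing them.
8. Use spare cells to stain for SSEA-1 and test embryoid bodies for all three germ layers. Compare POUV, SOX2 and NANOG with fresh blastoderm, expecting weaker expression in culture.

Keep the breeding flock going. None of these tests shows that the banked cells can enter the germline or restore the breed.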